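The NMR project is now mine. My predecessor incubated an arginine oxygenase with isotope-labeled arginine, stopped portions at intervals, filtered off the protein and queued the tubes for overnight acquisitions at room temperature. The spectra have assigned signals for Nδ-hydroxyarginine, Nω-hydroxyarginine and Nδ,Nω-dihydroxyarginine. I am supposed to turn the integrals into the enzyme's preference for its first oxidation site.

These integrals average over a night in the tube. Dihydroxyarginine can lose a hydroxyl unaided, so either monohydroxy signal could partly come from the final product. A simple ratio could make an ordered enzyme look indiscriminate, and an enzyme-free blank would have no dihydroxy product to expose the error.

I will prepare fresh filtrates with an internal standard and record the shortest quantitative spectra I can, after identical delays. Above all, I will rerun the same tubes hours, a day and a week later. Whatever gains intensity as the dihydroxy signals fade is being made without enzyme.

To size the effect, I will fit the dihydroxy concentration to D₀exp(−kt) and take f as isomer gained per dihydroxy lost. Multiplying f·k by the area under the dihydroxy curve, through incubation and measurement, estimates the amount due to breakdown. The rate could differ in the live reaction, and growth in a tube cannot exclude direct formation. I will therefore also offer each isomer to the enzyme before naming the first site.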